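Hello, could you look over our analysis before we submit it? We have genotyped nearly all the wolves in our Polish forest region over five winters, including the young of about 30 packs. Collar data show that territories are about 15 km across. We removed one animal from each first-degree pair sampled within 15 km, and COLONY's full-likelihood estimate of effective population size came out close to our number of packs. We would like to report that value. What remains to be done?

Your removal distance already matches the width of a territory, which is the detail I would check first. Trouble can arise when an almost fully sampled population is thinned well beyond that scale, because the sibship estimate may then fall despite the loss of relatives. Your filter stops short of that, and the result agrees with pack number, the rough demographic benchmark for European wolves.

Go ahead with your value. Give its confidence interval, the retained sample size, the mating system and the relatedness threshold, and cite your collar data to justify the distance.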